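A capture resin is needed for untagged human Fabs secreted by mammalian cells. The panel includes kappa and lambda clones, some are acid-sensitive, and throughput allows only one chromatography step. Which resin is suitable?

Use a CH1 affinity resin, with CaptureSelect CH1-XL as my first choice. It binds the CH1 domain of human IgG, so it captures kappa and lambda Fabs regardless of variable region. It also leaves behind free light chain and light chain dimers, which mammalian cells often secrete in quantity and which you have no second step to remove.

Load clarified, filtered supernatant near neutral pH, allowing roughly 4 to 6 minutes of residence time. A load of up to about 10 mg per mL of resin is a conservative start. Wash with 10 column volumes of PBS, then elute with about 5 volumes of 50 mM sodium acetate at pH 4.0 to 4.5. Collect into tubes already containing about a tenth of a volume of 1 M Tris at pH 8, checking the final pH on a blank run. Gravity columns or filter plates work well for processing clones in parallel.

That elution is milder than the pH 2.5 to 3.5 typical of other Fab resins, but test it on your most sensitive clones first. Try steps at pH 5.0, 4.5 and 4.0, and take the highest that gives good recovery, checking monomer content and antigen binding afterwards. For clones that tolerate none of these, screen magnesium chloride or propylene glycol as elution additives at higher pH. Recovery will need checking, and the eluate will need dialysis.

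The alternatives fit less well. Protein L binds only certain kappa variable families. KappaSelect and LambdaFabSelect would cover the panel between them, but both capture free light chain and generally need stronger acid. Protein A binds only some VH3 Fabs, and protein G binds CH1 weakly. Cation exchange around pH 5.5 to 6 is a reasonable fallback for a very acid-sensitive Fab with a high pI, at the cost of purity and individual tuning.

An occasional clone may secrete inactive VH-CH1 homodimers, which also bind CH1 resin and pass for Fab by size. Check non-reduced intact mass on your leads and any unexpectedly weak binders, and express them with more light chain plasmid if this dimer is present.

If you reuse resin across clones, strip it between runs following the supplier's instructions, since one Fab carried into another is invisible on a gel.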